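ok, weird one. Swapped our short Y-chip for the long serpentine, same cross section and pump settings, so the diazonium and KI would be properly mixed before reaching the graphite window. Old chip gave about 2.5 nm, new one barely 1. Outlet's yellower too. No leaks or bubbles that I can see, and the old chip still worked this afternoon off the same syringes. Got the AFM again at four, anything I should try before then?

My bet is that the serpentine gives iodine time to build up. Iodide starts reducing diazonium on contact, making both aryl radicals and iodine, which traps them very quickly. Extra residence time can therefore leave you with just a monolayer despite better mixing. It also spends reagent in solution and on the walls. The yellower outlet fits more iodine or triiodide and coupling products, and the old chip working clears your solutions.

Before four, run the serpentine faster on freshly cleaved graphite, keeping the feeds equal and the exposure time unchanged. Ideally, multiply the flow by the ratio of the two junction-to-window lengths, which matches the old residence time. Going far beyond that can thin the film again. If matching needs too much pressure or solution, three or four times faster is still informative. Ramp up gradually and watch the seals.

Collect and weigh the outflow for a minute at your usual setting too, since the longer channel's back pressure could be reducing delivery. If time allows, make an old-chip control, then rinse both samples identically and measure scratch depths at the same window position.

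A thicker film and paler outlet at high flow would support the residence time explanation without proving iodine is responsible, since faster flow also improves transport to the surface. If it stays near 1 nm at matched residence time, check the new window for a recess or residue. For usable samples today, go back to the Y-chip, and run longer if you want more thickness. If you need better uniformity later, try a short herringbone mixer right before the window, keeping the residence time close to the old chip's.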